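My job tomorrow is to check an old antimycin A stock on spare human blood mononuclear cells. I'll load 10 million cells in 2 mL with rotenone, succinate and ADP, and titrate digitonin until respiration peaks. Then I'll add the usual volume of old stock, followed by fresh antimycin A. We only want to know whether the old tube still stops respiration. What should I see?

Dosing for the largest signal gives me pause, because it can compromise something measured later. In these cells the digitonin response is biphasic, and the peak dose, for unknown reasons, depresses uncoupled capacity below ADP-stimulated capacity. To report those capacities I'd need a dose from full runs in which they agreed and both stayed high.

But that error needs a conclusion that rests on their size. Mine rests on whether a rate already visible in the chamber disappears. Too much digitonin may well be present, yet electrons from succinate must still cross complex III, which antimycin blocks.

I'll titrate to the peak as planned. A good stock should drop oxygen consumption to a small residual that fresh inhibitor cannot lower. A clear second drop means we replace the tube.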